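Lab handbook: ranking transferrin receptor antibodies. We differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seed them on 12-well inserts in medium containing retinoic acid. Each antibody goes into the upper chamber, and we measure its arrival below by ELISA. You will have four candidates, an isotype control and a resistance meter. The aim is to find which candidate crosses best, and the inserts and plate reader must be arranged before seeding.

These mouse monolayers take about a week to tighten, with resistance more than doubling after day 3.

1. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, because laminin-511 gives roughly half the resistance.
2. Feed daily, maintaining retinoic acid, because the barrier stays weak without it.
3. Track (resistance − blank) × area. Keep batches that read low early, since they are still maturing.
4. Book day 7 or 8, adjusting within days 5–10 to your plateau, and require at least 300 Ω·cm². On the 48-hour human schedule, leakage would blur the antibody ranking.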